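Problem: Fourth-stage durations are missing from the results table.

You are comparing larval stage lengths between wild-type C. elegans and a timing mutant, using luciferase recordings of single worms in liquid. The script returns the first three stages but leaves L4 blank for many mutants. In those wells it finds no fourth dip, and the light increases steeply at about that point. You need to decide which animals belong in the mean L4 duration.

Dips arise when molting worms stop swallowing luciferin, but a molt with unshed pharyngeal cuticle can give a rise instead. Discarding these wells as burst or dead could therefore bias your mean. Evidence across genotypes is thin, so recover the affected worms and normal-trace siblings directly from the wells, since agar cultures may hide the defect. By DIC, distinguish cuticle attached through the mouth plug from tissue extruded at the vulva. Keep confirmed shedding failures as attempted fourth molts, and report their time to the rise separately from normal L4 durations.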